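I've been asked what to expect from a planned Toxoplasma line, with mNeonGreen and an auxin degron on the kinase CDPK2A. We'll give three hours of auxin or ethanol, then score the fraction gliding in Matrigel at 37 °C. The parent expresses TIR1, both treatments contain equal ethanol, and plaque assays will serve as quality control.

Solvent effects are the obvious worry, but the ethanol is matched. What bothers me is that our reference for normal function carries a large appendage. Those can get in the way of a protein's partners while sparing some of its activities. A bulky tag on the adenosine A2A receptor's tail leaves antagonist binding intact yet blunts signalling, probably by obstructing its G protein.

For CDPK2A, the vulnerable activity happens to be gliding. I expect a low moving fraction in ethanol and no further fall with auxin, wrongly implying that the kinase is dispensable.

The fluorescent fusion can flatten this comparison, probably through its size, even as the protein disappears and plaques respond. I'll propose a minimal degron with HA, which should show gliding roughly halved by auxin. We'll sort on transient fluorescent Cas9, genotype clones, blot for depletion, and track the parent alongside under both treatments.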